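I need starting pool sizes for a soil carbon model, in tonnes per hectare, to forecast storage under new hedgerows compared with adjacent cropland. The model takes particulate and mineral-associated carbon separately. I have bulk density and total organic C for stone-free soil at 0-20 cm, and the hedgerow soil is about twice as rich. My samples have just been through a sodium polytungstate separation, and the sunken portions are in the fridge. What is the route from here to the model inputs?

Best answer: Most people would rinse the sunken portions until salt-free, measure carbon and scale up. That starts the model with too small a mineral pool, because rinsing carries organic matter off sodium-saturated soil. Budget on losing about a tenth of total carbon over three washes. Richer soils may lose more, shrinking your hedgerow effect, although that trend rests on few soils. Washing a spare replicate would show your own loss.

Instead, siphon off the liquid and dry the pellets as they are at about 50 °C. Weigh them at constant mass, grind them completely and measure organic C, removing any carbonate by fumigation. Verify that the polytungstate powder has negligible C and N, particularly if the model also needs C:N ratios.

Pool (g/kg soil) = measured C (g/kg) × dried pellet mass with its salt / dry soil mass fractionated.

Stock (t/ha) = pool × bulk density (g/cm³) × depth (cm) × 0.1.

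Compare the summed pools with bulk carbon before running the model. Rescaling washed fractions to 100% would wrongly spread a mineral-pool loss across both pools.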